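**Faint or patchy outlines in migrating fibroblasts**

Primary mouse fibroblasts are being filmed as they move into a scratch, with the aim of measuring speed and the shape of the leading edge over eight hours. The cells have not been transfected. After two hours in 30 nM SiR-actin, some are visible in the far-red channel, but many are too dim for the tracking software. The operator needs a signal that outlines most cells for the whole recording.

The usual remedy is to raise the dose, stain for longer or add verapamil, but each can alter the behaviour you want to record. SiR-actin grips filaments and stabilises them, and verapamil increases its accumulation by blocking efflux. HeLa cells can develop aggregates and blebs after six hours at only 100 nM, or bleb within an hour when verapamil is included. A brighter movie may therefore show edges shaped partly by the stain.

**Remedy**

1. Start with fresh cells and change to SiR-XActin. Check the label, as this is a separate compound. It binds roughly a hundredfold more weakly, interferes less with actin and bleaches less readily.
2. Dilute it to 0.5–1 µM in culture medium, and leave out verapamil. Versions carrying MaP500 or MaP555 may still stain better with the inhibitor, so make sure you have the SiR version.
3. Allow about two hours at 37°C for labelling.
4. Record with the probe still present. If you rinse away debris after scratching, put probe in both the rinse and the final medium, or the signal will fade rapidly.

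**Verification**

1. Run a ten-hour pilot to cover labelling and recording, with a solvent-only well alongside.
2. Select the lowest concentration that outlines most of the cells you can see in transmitted light.
3. Use transmitted light to compare speed, blebbing and circularity (4π × area / perimeter²) between stained and control wells. Widespread blebbing in non-dividing cells that is absent from the control points to an artefact.
4. Examine the far-red images for clumps and thickened fibres. A normal division rate alone does not show that shape is unaffected.

**Scope**

Sensitivity differs among cell types, and your fibroblasts may not bleb as HeLa cells do. The evidence is largely descriptive and comes from the probe's developers, so let your own control decide. Keep the remaining SiR-actin for fixed samples, where it works well.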